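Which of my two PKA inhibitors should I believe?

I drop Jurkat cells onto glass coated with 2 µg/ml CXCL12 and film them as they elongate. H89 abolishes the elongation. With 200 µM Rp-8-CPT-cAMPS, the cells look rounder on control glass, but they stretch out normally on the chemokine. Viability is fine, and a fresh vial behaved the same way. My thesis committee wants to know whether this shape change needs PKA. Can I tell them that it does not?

Best answer: The inhibition you get from an Rp compound depends on how much cAMP the cell contains, because the two compete for PKA. Roughly, IC50 = Ki × (1 + [cAMP]/Ka), where Ki is the inhibition constant and Ka is the cAMP concentration for half-maximal activation. Your antagonist could therefore work at rest and lose out after stimulation. H89 competes with ATP and avoids this problem, so it is too early to blame its other targets.

1. Most importantly, use less chemokine. Keep the antagonist at 200 µM for 30 minutes and coat at 2, 1 and 0.5 µg/ml, going lower if needed. A three- to fourfold drop can uncover inhibition, provided vehicle-treated cells still elongate clearly. Soluble CXCL12 needs its own titration.

2. At about five minutes, calculate roundness as 4 × area/(π × major axis²). Subtract each treatment's own unstimulated value, since PKA inhibition rounds resting cells, and test whether the drug shrinks that difference.

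3. Add soluble CXCL12 while imaging cAMP and PKA biosensors every ten seconds. Gi coupling does not guarantee a fall in cAMP, and in CEM T cells this chemokine quickly raises it, partly through calcium. Test the calcium contribution with 20 µM BAPTA-AM for 30 minutes.

4. At the full coating dose, compare cell-permeant Ht31 (20 µM, one hour) with its inactive control. It displaces type II PKA from anchoring proteins without competing with cAMP.

Tell your committee that PKA contributes if it activates before elongation, the antagonist works on the lighter coating, and Ht31 agrees. Show both doses. Until then, the question is open.

The competition explanation is inferred mainly from pharmacology in one cell line, so check with the biosensor that PKA escapes the antagonist at high CXCL12. If cells elongate with PKA clearly suppressed, turn to H89's other targets.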